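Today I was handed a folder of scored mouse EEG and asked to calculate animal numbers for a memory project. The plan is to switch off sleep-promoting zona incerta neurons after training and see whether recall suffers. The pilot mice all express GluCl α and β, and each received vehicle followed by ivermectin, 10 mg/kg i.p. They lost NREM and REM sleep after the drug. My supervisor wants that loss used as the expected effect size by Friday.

The dose is 10 mg/kg, and every mouse that got it had a working channel. That much ivermectin can increase waking and reduce NREM and REM sleep unaided, so I cannot tell whether these cells promote sleep at all. I could end up sizing a whole project around a side effect, and I have no correction factor to subtract.

What would give me a usable number? I need β-only mice with the same surgery. I will try 5 mg/kg, which may spare their sleep while still engaging the complete channel. Halving it again would probably leave even two-subunit mice unaffected. Those figures are thinly supported, so I must compare control sleep with baseline and check silencing by c-Fos and a cell marker on day two.

Then both groups get vehicle followed by ivermectin, with four days of recording. My sleep effect will be (ivermectin − vehicle) in αβ mice minus (ivermectin − vehicle) in β-only mice. The memory task will need drug-treated controls too. On Friday I will propose this pilot and explain why the animal numbers must wait.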